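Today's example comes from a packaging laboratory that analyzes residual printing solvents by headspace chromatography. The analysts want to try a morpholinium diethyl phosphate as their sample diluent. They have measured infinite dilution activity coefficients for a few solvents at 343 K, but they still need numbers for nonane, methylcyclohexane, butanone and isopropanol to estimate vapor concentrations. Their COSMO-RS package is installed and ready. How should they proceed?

Most of you would select the most expensive level for everything. Yet in this kind of liquid, BP-TZVPD-FINE overshoots alkanes roughly tenfold and cycloalkanes about fivefold. The familiar BP-TZVP errs in the opposite direction. The inexpensive BP-SVP-AM1 also falls short for hydrocarbons, but generally lands nearest. Better quantum chemistry probably cannot repair the limits of the interaction model.

So split the list by family. Nonane and methylcyclohexane start with BP-SVP-AM1. Butanone and isopropanol start with FINE, as an ether would.

Not every laboratory finds this pattern, so our analysts must test it on their measured solvents. They run all three levels, each with matching solute and ion files. If they entered the ions separately, they make sure γ∞ has been divided by two exactly once. Within each family, they keep the level with the lowest root mean square of ln(predicted/measured). Getting the solvents in the right order proves little, because even badly biased levels manage that.

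Finally, they use measurements wherever they have them and allow about a factor of two on predicted hydrocarbon values.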